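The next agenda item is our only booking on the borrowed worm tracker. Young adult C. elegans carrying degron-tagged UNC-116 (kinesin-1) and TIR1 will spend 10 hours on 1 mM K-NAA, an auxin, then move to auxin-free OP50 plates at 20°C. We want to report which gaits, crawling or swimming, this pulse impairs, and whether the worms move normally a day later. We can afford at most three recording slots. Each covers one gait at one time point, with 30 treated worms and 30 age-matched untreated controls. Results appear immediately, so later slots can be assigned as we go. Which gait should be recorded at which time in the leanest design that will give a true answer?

Two gaits at two times make four measurements, and I have three slots. The tempting plan is to record both gaits at washout and follow up whichever is impaired. But that assumes a gait that looks normal at ten hours stays normal, and I doubt that is safe for a transport motor. UNC-116 may disappear within hours while synapses keep working on cargo already delivered. Removing auxin then stops degradation only as the drug clears, after which the motor must be remade and the axons resupplied. Movement could well be worse the next day.

So which measurements can I not infer? Claiming normal movement a day later requires both gaits at that time, since swimming and crawling make different demands on the circuit. Those recordings also do double duty, because a late defect shows both that the pulse impairs that gait and that the worms have not returned to normal. Only a gait that is normal late needs an early recording, to distinguish recovery from no detectable effect.

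That means reading the late time point first, which I can do by staggering cohorts. It costs plates but no tracker time. If both gaits prove normal late, one slot cannot cover both early, and I would spend it on swimming, whose faster rhythm seems likelier to expose weakness.

Ageing over the extra day is covered by the matched controls, and thirty worms per group should reveal a substantial defect. A direct effect of K-NAA is not formally excluded, but the claim concerns this pulse, so it does not earn a slot.

Record crawling and swimming 24 hours after washout first, with a staggered cohort finishing its pulse in time for slot three. If both are impaired, stop. If one is normal, record that gait at washout. If both are normal, record swimming at washout and report early crawling as untested. I am confident in this order, although delayed impairment is only a risk.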